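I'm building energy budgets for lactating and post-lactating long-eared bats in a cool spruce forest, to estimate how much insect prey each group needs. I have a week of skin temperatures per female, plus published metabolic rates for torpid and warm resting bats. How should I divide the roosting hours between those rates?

People usually split the hours using modal or pre-departure temperature, but both can be cold in such forests. Torpid hours then get charged at the much higher resting rate, inflating prey requirements, particularly after lactation.

Instead, assign the torpid rate to bouts more than 3°C below each female's whole-week 80th percentile. Before multiplying, verify on her trace that this percentile represents properly warm skin. If she was warm less than about a fifth of the time, her budget will probably remain too high. The rule lacks physiological validation, so recalculate with higher percentiles and different margins.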